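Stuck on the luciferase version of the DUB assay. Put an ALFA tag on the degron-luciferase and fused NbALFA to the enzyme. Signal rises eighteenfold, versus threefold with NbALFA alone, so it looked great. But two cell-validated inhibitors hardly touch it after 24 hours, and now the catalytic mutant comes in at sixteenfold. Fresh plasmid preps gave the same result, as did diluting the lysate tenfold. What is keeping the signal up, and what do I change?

Most likely NbALFA binds so tightly that the fusion protects the reporter without needing catalysis. Sixteenfold for the mutant against eighteenfold for wild type leaves only about a tenth of the signal for an inhibitor to remove, so those results agree. A persistently bound enzyme could shield the degron or ubiquitin chains in a way the small nanobody can't, so the dead fusion is your true background. Your checks already argue against bad preps and detector saturation.

I'd make changes in this order:

1. Weaken the tether so the enzyme can act and let go. Use the NbALFA-peptide structure to pick several single interface substitutions, and test each with active, dead and no enzyme at comparable expression. The right affinity for ALFA needs finding by trial. If the dead fusion stays bright, weaken further. If the active fusion falls to the level of untethered enzyme, you've gone too far.

2. While you clone, lower the fusion expression, since excess fusion keeps every reporter occupied. Hold reporter DNA constant and try fusion-to-reporter ratios from 1:1 to 1:100, topping up with empty vector. Pick the best active-to-dead ratio, even if the total signal is much smaller, and use a weaker promoter if needed.

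3. On the same plate, test NbALFA fused to an inert protein of similar size. If it matches the mutant, bulk is contributing. Move ALFA away from the degron, swap the fusion orientation or add a flexible linker of 15 to 30 residues, keeping any terminal degron's end free.

4. If the inert fusion stays near threefold at comparable expression, suspect ubiquitin binding by the DUB, which can shield chains without cutting them. Some cysteine-to-alanine mutants bind ubiquitin especially tightly, so compare a dead mutant that also has a disrupted ubiquitin-binding site. If you're using full-length enzyme, try the catalytic domain alone, provided it is active and retains the inhibitor site.

Once active and dead separate by roughly threefold, retest the inhibitors on both. Add them at transfection or induction so you aren't waiting for accumulated luciferase to decay, and normalize to a second luciferase without a degron.

If no gap opens, check that the fusion is active with a ubiquitin-propargylamide gel shift, assuming it's a probe-reactive cysteine DUB. If it is, try another degron, or put GFP on the reporter and recruit with the weakened nanobody vhhGFP4 R35Q. Check the degron's identity today, though, because ODC-derived PEST degrons are largely ubiquitin-independent and give a DUB little to rescue.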